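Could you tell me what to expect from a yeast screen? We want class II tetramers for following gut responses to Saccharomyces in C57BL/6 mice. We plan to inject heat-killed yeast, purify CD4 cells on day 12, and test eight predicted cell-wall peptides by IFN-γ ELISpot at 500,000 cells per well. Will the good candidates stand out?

You would be raising a response to a whole organism and measuring it one fragment at a time. Such a response is probably shared among so many targets that a real one can sit below detection. If one cell in 100,000 recognises a given yeast peptide, you get five spots, easily lost in background.

I therefore suspect that you will see mostly blank wells and discard usable candidates. With bacteria, this design can miss an epitope whose tetramer detects cells after colonization. For yeast, that needs checking.

To check, immunize with the peptides and move the yeast into the wells, so that processing is tested on cells you have already expanded. Give each group 100 µg of one peptide subcutaneously with 25 µg LPS in incomplete Freund's adjuvant. On day 12, recall separately with peptide and titrated killed yeast. Subtract no-antigen counts, and keep candidates for which both responses exceed those of adjuvant-only mice.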